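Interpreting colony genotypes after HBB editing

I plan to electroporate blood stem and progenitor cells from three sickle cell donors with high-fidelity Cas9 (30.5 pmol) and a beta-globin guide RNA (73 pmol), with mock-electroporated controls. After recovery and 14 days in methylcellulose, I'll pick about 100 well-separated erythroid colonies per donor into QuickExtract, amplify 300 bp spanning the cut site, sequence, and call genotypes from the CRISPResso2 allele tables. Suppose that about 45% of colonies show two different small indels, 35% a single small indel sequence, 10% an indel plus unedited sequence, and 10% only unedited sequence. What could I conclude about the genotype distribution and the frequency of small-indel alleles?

Consider what a progenitor does after Cas9 cuts both HBB copies. Repair often leaves small indels, but can also delete hundreds or thousands of bases, or cause loss of heterozygosity. High-fidelity Cas9 doesn't prevent these on-target outcomes, and the cell can still form an erythroid colony. An allele missing either primer site then vanishes from your 300 bp PCR, leaving its partner looking homozygous.

That makes your 35% single-indel class ambiguous. Some will be true homozygotes, because microhomology favours recurrent deletions, but large deletions are common enough that a substantial share probably carry one small indel and one undetected allele. Read counts won't distinguish them, and mock controls won't reveal the loss. Colonies showing only unedited sequence could also hide a deletion, while those losing both copies would fail to amplify.

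You can conclude that about 45% carry two different small indels and 10% carry an indel plus an unedited allele. The apparent small-indel frequency of 85% is an upper bound and probably an overestimate. It would fall to 67.5% if every single-indel colony had just one such allele, and these figures cover only amplifiable colonies. Before calling homozygotes, measure copy number at the amplicon by droplet digital PCR, add long-range PCR and flanking heterozygous SNPs, and record amplification failures.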